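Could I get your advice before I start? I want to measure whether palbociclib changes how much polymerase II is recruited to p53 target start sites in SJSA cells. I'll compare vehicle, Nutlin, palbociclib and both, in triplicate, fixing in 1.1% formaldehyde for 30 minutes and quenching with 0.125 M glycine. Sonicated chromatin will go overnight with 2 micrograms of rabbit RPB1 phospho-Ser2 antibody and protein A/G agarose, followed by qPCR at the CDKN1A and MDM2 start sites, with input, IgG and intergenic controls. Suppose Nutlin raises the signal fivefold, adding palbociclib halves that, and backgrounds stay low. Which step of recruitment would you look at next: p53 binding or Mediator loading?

Before choosing between those steps, I need to work out what the signal counts. Polymerase II arrives at a promoter with its C-terminal domain largely unphosphorylated. It gains Ser5 phosphorylation during initiation, and Ser2 phosphorylation mainly with pause release and elongation, building towards the gene's 3′ end. A phospho-Ser2 antibody therefore largely misses newly recruited and paused polymerase, which is most of what sits at a start site.

Could that account for a twofold change? I think it easily could. The same amount of polymerase carrying half as much Ser2 phosphate could give your result, and impaired pause release could even lower the signal while total promoter polymerase rises. CDKN1A already holds paused polymerase before p53 activation, so even the fivefold Nutlin increase need not mean fivefold recruitment. Low IgG and intergenic signals show that the enrichment is real, but cannot separate occupancy from phosphorylation.

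I also wonder about the 30-minute fixation, which is long and could reduce epitope access or shearing efficiency. It applies to every arm, though, so I would expect it mainly to cost yield and resolution. It is unlikely to create a treatment-specific halving if fragment sizes are similar.

I wouldn't pursue either p53 binding or Mediator yet, because the result would show less Ser2-phosphorylated polymerase near the start sites without establishing a recruitment defect. Since you haven't started, I would switch to a phosphorylation-independent antibody against the RPB1 N-terminus, run phospho-Ser5 and phospho-Ser2 alongside it, and add gene-body and 3′ amplicons. If total start-site polymerase holds or rises while gene-body polymerase and Ser2 signal fall, I would look at pause release and CDK9. If total start-site polymerase falls too, recruitment becomes a reasonable explanation, and I would check p53 binding at its response elements first, then Mediator if p53 binding is preserved.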